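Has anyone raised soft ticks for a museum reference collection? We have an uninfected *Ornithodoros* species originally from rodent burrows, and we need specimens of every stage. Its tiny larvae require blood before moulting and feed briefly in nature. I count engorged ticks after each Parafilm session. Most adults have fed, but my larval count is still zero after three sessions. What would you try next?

**Best answer:** Try submerging a few larvae directly in blood overnight. This works for *O. tholozani*, whose larvae appear too small to attach to membranes. If yours share that difficulty, further Parafilm sessions are unlikely to help. Transfer to other species is unproven, so risk only a few tubes.

Borrow the *O. tholozani* settings. At 14–32 days after hatching, drop five larvae into 100 µL of heparinized bovine blood in a conical 1.5 mL tube. Choose blood that tests negative for *Borrelia* by PCR and is no older than seven days. Stand the tube in 35°C water overnight, noting the hours. Then pipette off the blood, wash three times with phosphate-buffered saline and dry the larvae on tissue.

House the fed ones individually under ventilated lids, in the dark at 25°C and 80% relative humidity, and retry the unfed after a week. Count deaths and engorgement out of everything immersed, and moults out of those engorged. Commit more specimens only when you get nymphs.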